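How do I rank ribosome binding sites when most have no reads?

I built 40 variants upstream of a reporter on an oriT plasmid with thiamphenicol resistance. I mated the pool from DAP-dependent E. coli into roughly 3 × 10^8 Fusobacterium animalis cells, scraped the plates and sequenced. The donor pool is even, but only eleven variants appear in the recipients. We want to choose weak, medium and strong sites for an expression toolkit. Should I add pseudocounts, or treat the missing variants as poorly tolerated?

The usual response is to sequence deeper or adjust the zeros, but neither recovers a plasmid that never entered a cell. Untreated F. animalis gives around 10^-8 to 10^-7 transconjugants per recipient, so your library probably had only 3 to 30 founders. Chance could explain the gaps. Rebuild it before ranking anything.

Use many more recipients and pretreat them with ethanol, which may improve efficiency about fourfold. Borrowing a 42°C heat shock from another organism is likely to forfeit that gain.

1. Set the scale. Complete recovery of k even variants with 95% probability needs about k × ln(20k) independent transconjugants. For 40, that is roughly 270. Dividing by the untreated efficiency gives about 3 to 30 billion recipients. Add spare matings, since some colonies will be siblings.
2. Culture the donor for about 9 hours, and the recipient anaerobically for about 6 in tryptic soy broth containing hemin (5 µg/mL) and menadione (1 µg/mL).
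3. Collect each at 3,500 × g for 5 minutes and wash in medium without antibiotics.
4. **Hold only the recipient in 12% (vol/vol) ethanol for 15 minutes, then wash the ethanol away.**
5. Combine the partners in 1 mL of the supplemented broth and spin at 1,500 × g for 5 minutes.
6. Spot on Columbia agar containing hemin, menadione and 300 µM DAP. Incubate anaerobically at 37°C for 18 to 20 hours.
7. Select anaerobically with 5 µg/mL thiamphenicol, omitting DAP.

Pilot this first, because support for ethanol comes from just one strain. Compare ethanol, heat and untreated portions of several independent cultures, counting live recipients before and after treatment. Look at colonies per mating as well as per recipient, since cell death alone can inflate the latter. Ease the exposure if survival is low, and use whichever donor ratio yields most colonies.

Once genotyping confirms all 40 variants, measure reporter output and choose your three classes.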